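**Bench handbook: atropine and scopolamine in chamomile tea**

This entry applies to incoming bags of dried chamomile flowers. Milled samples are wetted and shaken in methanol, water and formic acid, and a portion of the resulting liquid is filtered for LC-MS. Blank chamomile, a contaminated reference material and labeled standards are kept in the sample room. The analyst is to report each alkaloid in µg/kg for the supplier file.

Both alkaloids are charged in acid and dissolve readily in water. That becomes a concern in citrate-buffered QuEChERS, where added water forms a separate layer that probably retains them and is discarded. Such work should start with acetonitrile alone. Here, methanol and water remain one liquid, so there is no second layer to lose them to. Use water as normal.

1. Mill and mix the whole laboratory sample, because a few weed fragments may hold most of the contamination.
2. Weigh 2.0 g into a centrifuge tube and add the labeled standards. Adding them now lets them track later handling losses.
3. Wet the powder thoroughly with 20 mL of methanol, water and formic acid (60:40:0.4 by volume). Water swells the tissue, and acid keeps the alkaloids in their soluble, protonated form.
4. Shake for 30 minutes so that solvent can penetrate the particles.
5. Centrifuge at about 3,600 × g for five minutes to settle the solids. Expect a pellet beneath a single supernatant.
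6. Filter an aliquot to protect the column. Dilute it with water if needed, since a strong injection solvent can distort early peaks.
7. Inject alongside calibrants containing the same labeled standards, which compensate for ion suppression. Confirm identity by retention time and ion ratio to guard against interferences.
8. Include a blank, a spiked blank and the reference material in the batch. These reveal contamination, procedural losses and incomplete release from tissue, respectively. Inspect raw internal standard areas too, as ratios can hide a falling response.
9. Multiply the extract concentration in ng/mL by 20 mL and divide by 2.0 g, allowing for any dilution not already corrected by the internal standard. The result in ng/g equals µg/kg and can be reported once the controls pass.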